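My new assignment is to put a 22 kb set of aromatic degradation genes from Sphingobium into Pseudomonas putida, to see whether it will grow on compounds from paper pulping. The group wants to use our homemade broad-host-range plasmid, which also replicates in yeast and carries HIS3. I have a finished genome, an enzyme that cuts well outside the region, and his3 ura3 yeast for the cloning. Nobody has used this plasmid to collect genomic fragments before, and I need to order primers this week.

Most people would start by borrowing the familiar pADH1-URA3 cassette and tucking two 50 bp hooks between promoter and coding sequence. It is inexpensive, and 5-fluoroorotic acid (5-FOA) eliminates cells whose vector merely closes up. If cost were my priority, I might try it. Yet hooks that short can fail outright, probably through weak recombination, and the slot holds only around 130 bp. Switching to long arms with no cassette would leave me sorting through empty plasmids.

I want a good chance on the first attempt, so I will keep the cassette and bracket all of it with kilobase arms. The break still goes between promoter and URA3. End joining then rebuilds a gene that is lethal on 5-FOA, while recombination through the two recessed arms swaps it for my region. Nothing in that reasoning depends on which backbone I use.

Here is my order of work.

1. I choose endpoints beyond the complete upstream sequences of the terminal genes, watching especially for an activator's promoter.
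2. I amplify about 1 kb at each endpoint, checking that both lie on the same restriction fragment as the pathway.
3. I reduce the promoter–URA3 spacing to a short linker by overlap PCR, adding PmeI after confirming its absence from arms and backbone.
4. I clear any earlier cassette from our plasmid and overlap-assemble left arm, new cassette and right arm, matching the chromosome's arrangement and orientation.
5. I mix spheroplasts with 0.1–0.2 µg PmeI-opened vector and 2–4 µg genomic digest, then plate the transformation without histidine and with 1 mg/ml 5-FOA.
6. I run PCRs for each end and the interior, even on a handful of colonies, and restriction-map the recovered plasmids.

Support for the design is sparse and comes from Streptomyces, so I cannot forecast my yield. If I see mainly empties, my first check is whether the uncut construct really confers 5-FOA sensitivity.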